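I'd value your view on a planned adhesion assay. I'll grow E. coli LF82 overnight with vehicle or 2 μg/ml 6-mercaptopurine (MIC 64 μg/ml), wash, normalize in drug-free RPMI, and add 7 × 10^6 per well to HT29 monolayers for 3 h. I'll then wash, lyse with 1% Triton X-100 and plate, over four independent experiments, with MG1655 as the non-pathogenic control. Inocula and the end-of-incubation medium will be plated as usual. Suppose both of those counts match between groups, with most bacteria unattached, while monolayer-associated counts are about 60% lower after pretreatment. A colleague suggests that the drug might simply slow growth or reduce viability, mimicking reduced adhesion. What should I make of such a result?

I'd start with what the colleague's explanation requires. Pretreated bacteria would have to be roughly 2.5-fold fewer during the assay, through a smaller live inoculum, a lag or death. The exposure is only one thirty-second of the MIC and the drug is washed away, although that alone wouldn't exclude a lingering effect. The counts are stronger evidence: viable input matches, and so does the final medium, which holds most of the bacteria. A growth or survival deficit of that size would have shown up there.

Next I ask whether anything fails to cancel between groups. Only the monolayer-associated bacteria meet Triton, so a drug-weakened envelope could lower that count while sparing the other two. But E. coli's outer membrane tolerates brief exposure to 1% Triton well, and pretreatment would have to cause about 60% extra killing after three drug-free hours. I think that is unlikely. I also wouldn't expect the missing attached bacteria to raise the medium count noticeably, because they are a small share of the total.

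So I'd take the result as showing that 6-mercaptopurine pretreatment reduces LF82's association with HT29 cells by about 60%, and that slower growth or reduced viability doesn't explain it. I'd report associated counts relative to both the inoculum and the total recovered, alongside MG1655. These counts include internalized bacteria, although adhesion probably dominates, so a separate claim about invasion would need gentamicin protection. For mechanism, I'd look next at type 1 pili and motility.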